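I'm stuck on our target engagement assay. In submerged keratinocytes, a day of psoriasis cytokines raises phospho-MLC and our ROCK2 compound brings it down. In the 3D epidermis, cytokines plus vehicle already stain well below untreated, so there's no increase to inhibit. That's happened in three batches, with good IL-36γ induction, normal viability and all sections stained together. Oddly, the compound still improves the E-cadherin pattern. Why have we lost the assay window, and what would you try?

Most likely the response really reverses in 3D. A day of psoriasis cytokines can raise phospho-MLC in monolayers yet lower it in stratified epidermis, and three batches with good IL-36γ induction and shared staining make a technical failure unlikely. Monolayer cells pull through stress fibers on matrix adhesions, which inflammation enlarges, whereas stratified epidermis already has substantial junctional myosin activity in its upper layers. Cytokines disrupt differentiation and junctions, which could remove that signal, though the mechanism is unproven. I'd stop relying on a 24-hour rise in 3D.

Timing could also contribute, with an early rise over before you harvest. So could the vehicle, if your untreated tissues don't receive it. Include a vehicle-only group and keep DMSO at or below 0.1%.

Start by rescoring your existing images by layer, separating junctions from cytoplasm. Expect weaker basal Ser19 staining and fragmented suprabasal Thr18/Ser19 outlines. Then stain spare sections for total MLC and keratin 10 or loricrin. If total MLC falls too, or the loss follows differentiation markers, tissue composition is the likely explanation. If only phospho-MLC falls, phosphorylation is really reduced. To look for an early peak, run a time course at roughly 30 minutes, 2, 6 and 24 hours and your usual endpoint, with matched vehicles and immediate fixation.

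You don't need a cytokine-induced rise to show engagement, though. I'd run a compound dose response for one to two hours in unstimulated 3D tissue, where the baseline is high, with 10 to 30 µM Y-27632 as a positive control. Blot epidermis for phospho-MYPT1 Thr853 over total MYPT1, which reports ROCK more directly. ROCK1 can mask selective ROCK2 inhibition, so if only Y-27632 works, try a cellular thermal shift assay for ROCK2, or keep engagement in submerged cells and use 3D for efficacy.

The E-cadherin improvement fits, since ROCK2 inhibitors can protect junctions without measurably changing phospho-MLC in inflamed tissue. It could reflect a local myosin effect, another ROCK2 function or off-target activity, so it doesn't establish engagement. Score it blind, including at 48 hours when junction loss is clearer, and see whether an unrelated ROCK2 inhibitor or ROCK2 knockdown reproduces it. Add the nuclear-to-cytoplasmic YAP ratio as an efficacy readout. Cytokines raise it in both models, so it offers a window, but it can't stand in for myosin activity.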